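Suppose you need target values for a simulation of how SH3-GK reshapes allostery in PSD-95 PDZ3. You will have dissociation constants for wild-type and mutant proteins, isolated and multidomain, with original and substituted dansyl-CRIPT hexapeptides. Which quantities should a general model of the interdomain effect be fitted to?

Each binding free energy is RT ln Kd, so a cycle gives

C = RT ln[Kd(both changed) × Kd(neither) / (Kd(protein changed) × Kd(peptide changed))].

Every term describes a complex containing the peptide and its dye. Nothing forces their influence to cancel in D = C(multidomain) − C(isolated).

Indeed, the hexapeptide gives largely opposite couplings between constructs, while fifteen native residues give weaker, closer maps. Whether residues or dye placement explains this remains open.

Therefore measure D with identical cycles at both lengths. Fit the interdomain effect to differences that persist, and state which ligands support it.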